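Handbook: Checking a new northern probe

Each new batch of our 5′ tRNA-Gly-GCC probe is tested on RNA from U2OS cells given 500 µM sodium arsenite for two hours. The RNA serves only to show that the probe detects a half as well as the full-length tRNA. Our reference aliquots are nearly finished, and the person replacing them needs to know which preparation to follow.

1. Keep the arsenite treatment. It misleads when cleavage is attributed to oxidation, because the antioxidant N-acetylcysteine does not block it. That question calls for 100 µM menadione for 2 hours, but a probe test only needs halves, whatever their cause.
2. Harvest treated and untreated cells at two hours, so that the induced band is identifiable.
3. Expose the blot generously, because only about 1–2% of tRNA is cut.
4. Check one aliquot with the old probe before stocking the rest, since stress responses differ between laboratories.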